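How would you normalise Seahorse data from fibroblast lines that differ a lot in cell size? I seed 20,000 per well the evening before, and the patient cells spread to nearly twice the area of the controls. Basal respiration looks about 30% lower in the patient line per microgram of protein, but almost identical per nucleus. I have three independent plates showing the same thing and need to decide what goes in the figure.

I'd plot respiration per nucleus, with protein per cell beside it and the per-protein result in the supplement. Your numbers imply about 40% more protein per patient cell, so report similar respiration per cell but less per unit protein. That alone doesn't establish a mitochondrial defect.

- Show the three plate means as paired points, and use those for statistics.
- Add coupling efficiency and maximal relative to basal respiration if you ran a stress test, since neither depends on normalisation.
- To claim lower respiration per mitochondrion, normalise to citrate synthase activity in parallel wells.

Check that passage numbers match and consider a senescence stain, because large, flat fibroblasts are often senescent.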